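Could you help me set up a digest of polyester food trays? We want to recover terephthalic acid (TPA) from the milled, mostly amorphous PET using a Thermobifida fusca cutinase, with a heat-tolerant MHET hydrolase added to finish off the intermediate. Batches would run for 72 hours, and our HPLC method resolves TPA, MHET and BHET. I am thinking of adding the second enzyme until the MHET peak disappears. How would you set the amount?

A digest can become purer in TPA while breaking down less plastic. With FAST-PETase on dilute PET powder, free KL-MHETase does just that at 24 hours, although a moderate dose comes out ahead by 48. Findings vary between laboratories and your pair is different, so set your dose with this comparison.

1. Give every vessel the same cutinase loading and mass of tray powder.
2. Prepare triplicates with no MHET hydrolase, with one molecule per three of cutinase, and with equal molar amounts.
3. Sample them all at 24 and 72 hours.
4. Add up the moles of TPA, MHET and BHET, multiply by 192.2 g/mol, and divide by the initial grams of PET to get conversion. Record TPA's share of those moles separately as purity.

If the mixtures never fall behind cutinase alone, dose to clear MHET within that range. If they lag and then overtake, adopt the best 72-hour converter. If they remain behind, first try a smaller dose, or add the second enzyme after the digestion.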